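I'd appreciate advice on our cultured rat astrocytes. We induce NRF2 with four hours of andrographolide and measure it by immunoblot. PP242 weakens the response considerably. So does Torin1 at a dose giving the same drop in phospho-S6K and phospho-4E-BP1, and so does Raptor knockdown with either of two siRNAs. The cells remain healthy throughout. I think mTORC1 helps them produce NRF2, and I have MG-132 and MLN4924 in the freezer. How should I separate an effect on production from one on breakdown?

You can go straight to blocking degradation. The time to hold back is when PP242 is the sole evidence for mTOR. In HEK293T cells it can prevent NRF2 induction even though Torin1, rapamycin and starvation fail to, probably through an unintended target. That rests on little data, and results from other groups are uneven, so each system needs its own check. Your matched Torin1 treatment and Raptor knockdowns provide it, making mTORC1 a sound working explanation.

1. Plate astrocytes for vehicle and Torin1 pretreatment, using your established dose and timing. Keep density, medium and oxygen the same throughout.

2. Divide each group among solvent, andrographolide, 10 μM MG-132 and 2 μM MLN4924, and harvest at four hours. MG-132 inhibits the proteasome, while MLN4924 inactivates the cullin ligases that mark NRF2 for destruction. With either present, the build-up mainly reflects production.

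3. Probe for NRF2 and a loading control within the linear range of detection. Include phospho-S6K and phospho-4E-BP1 to confirm that inhibition held.

4. Within each pretreatment, take normalized NRF2 with the degradation blocker and subtract its solvent control. Test whether this gain differs between Torin1 and vehicle, using independent astrocyte preparations as replicates. The andrographolide wells confirm that your original effect is present in each run.

5. If the gain is normal under Torin1, reduced synthesis is unlikely. Follow up with a cycloheximide chase after andrographolide to see whether NRF2 is stabilized less effectively.

6. If the gain shrinks with both blockers, lower production is the likely explanation. Measure NRF2 mRNA, then use pulse labelling or polysome analysis to distinguish less message from poorer translation.

Repeat the decisive comparison with Raptor knockdown, and describe the outcome as an mTORC1 contribution in rat astrocytes under these conditions.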